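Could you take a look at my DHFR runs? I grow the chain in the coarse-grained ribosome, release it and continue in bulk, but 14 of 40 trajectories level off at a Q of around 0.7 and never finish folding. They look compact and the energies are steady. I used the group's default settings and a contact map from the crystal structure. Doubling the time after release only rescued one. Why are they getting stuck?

My best bet is a topological trap, with a loop closing before another segment has threaded correctly. Escape requires partial unfolding, so extra time barely helps. Otherwise, suspect mirror-image packing or a misdocked subdomain held by overly strong contacts.

Compare per-contact occupancies between stuck and folded runs, then calculate Gauss linking numbers for loops closed by native contacts. Changed linking indicates entanglement, reversed packing handedness indicates a mirror trap, and missing interface contacts alone suggest misdocking.

Heat a few stuck structures towards the melting temperature and cool them to check that they can finish. If the defaults overstabilize DHFR relative to experiment, rescale the contacts and rerun. Otherwise, report the 35% as a kinetically trapped population in your model, with bulk refolding runs to show whether synthesis matters. If it does, first check that the trapping survives tenfold slower growth, since adding residues too quickly may crowd the chain in the tunnel and promote premature contacts.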